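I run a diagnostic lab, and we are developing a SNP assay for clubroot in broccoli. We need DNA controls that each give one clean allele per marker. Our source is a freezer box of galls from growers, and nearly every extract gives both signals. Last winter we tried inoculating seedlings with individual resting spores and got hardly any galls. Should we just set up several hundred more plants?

Both signals appear because several genotypes share a gall and extraction pools them. Within one infected cell, however, a single genotype probably dominates. Lone spores rarely establish, whereas a cell's thousands of spores usually do, and the resulting isolate is usually nearly pure. I would therefore start each control from one whole, washed cell and save the bench space.

This rests on one laboratory's work with Canadian strains in fresh, chamber-grown canola. Frozen broccoli galls are untested, so begin by making fresh material and try a small batch.

Grow your population on susceptible canola at 20°C for about five weeks, as four is too early. Sections should show densely packed, mature spores without decay. Set aside some tissue as the parental reference.

Chop the rest into protoplast buffer with 1% cellulase and 0.5% pectolyase, and shake gently for 90 minutes in the dark at room temperature. Using an inverted microscope, collect full cells with crisp outlines, and do not expect them to round up. Discard leaking cells and pieces with internal boundaries. Carry each cell through clean water drops until you see no loose spores. Take the most care here, because a neighbour or stray spore can restore the mixture.

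Gently vortex each cell with small beads in 100 µL of water for about 12 minutes. Give the entire suspension to one pot of three six-day-old susceptible seedlings, and collect galls five weeks later.

An occasional isolate stays mixed, so screen them all with markers that gave both parental signals. Then sequence purified spores from isolates and parent to at least 40×. Apply the same filters throughout, keeping mixed calls with depth of 10 or more and minor-allele frequency of at least 5%. Divide mixed SNPs by all called SNPs, and re-isolate anything above about 1%. Describe the accepted controls as nearly pure, since rare genotypes can be missed.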